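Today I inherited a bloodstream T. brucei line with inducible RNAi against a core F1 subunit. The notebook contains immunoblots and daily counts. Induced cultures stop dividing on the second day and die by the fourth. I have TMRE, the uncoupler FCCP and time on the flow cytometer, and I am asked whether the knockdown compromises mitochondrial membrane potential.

If these cells kept growing, spare ATPase capacity could hide a partial defect from TMRE, and I would look for sensitization to the carrier inhibitor carboxyatractyloside. But they arrest and die, which points to exhausted reserve and would make viability curves uninterpretable. Ordinary staining is the right measurement. I will sample at intervals over the first two days, gate on live cells, and compare TMRE fluorescence with uninduced cultures, using FCCP as the depolarized control. A fall that precedes cell death will answer the question.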